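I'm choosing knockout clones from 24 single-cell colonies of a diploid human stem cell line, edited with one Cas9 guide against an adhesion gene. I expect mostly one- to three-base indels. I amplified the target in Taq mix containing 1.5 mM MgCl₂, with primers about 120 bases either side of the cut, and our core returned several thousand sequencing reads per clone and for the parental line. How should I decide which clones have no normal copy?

Go ahead with ordinary amplicon analysis. Align the reads, count alleles around the cut, and use the parental sample to judge background errors. Favor clones with two frameshift alleles, each near half the reads, and no wild type above background. If only one allele appears, check copy number or run a longer PCR, because a large deletion could hide the other. Then confirm loss of protein.

Your buffer would be a concern if the call depended on a primer over the cut refusing to amplify edited DNA. Taq can tolerate small indels under such a primer at 1.5 mM MgCl₂, giving false wild-type bands. Those assays need both temperature and magnesium tested on known mutants. Raising annealing temperature can be enough over 16–30 cycles, and roughly 0.8–1.0 mM magnesium can discriminate over 40–45 while detecting about 1% wild type. Neither is assured across labs, so check them if you ever screen that way.

Your primers sit well clear of these indels and match edited and normal alleles equally. The reads identify the alleles, so your PCR can stay as it is.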